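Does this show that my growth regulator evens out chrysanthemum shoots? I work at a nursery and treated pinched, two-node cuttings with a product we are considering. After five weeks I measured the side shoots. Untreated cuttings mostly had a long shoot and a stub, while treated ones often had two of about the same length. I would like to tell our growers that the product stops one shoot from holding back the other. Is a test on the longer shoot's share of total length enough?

That test can establish that the shoots were more even at week five. Your explanation also requires that they grew at the same time.

Imagine one shoot reaching 80 mm while holding the other at 5 mm. Its share, called the relative growth index, is 80/85, or 0.94. Now let it stop while the other grows to 70 mm. The share falls to 0.53, although the early suppression was nearly complete. Some Arabidopsis lines behave this way. Whether your treated chrysanthemums do is something you will have to check.

Run another batch and measure both shoots daily. Use the curves to choose a rate that separates slow from active growth, and count cuttings with no active shoot separately. For the rest, draw upper against lower length, linking consecutive days. Compare how often each treatment gives a diagonal line, a line along one axis, or an elbow back toward the diagonal.

More diagonals would support your claim. Elbows, with the second shoot starting as the first slows, suggest suppression followed by release. Add treated and untreated single-node cuttings to see whether the product simply ends shoot growth early.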